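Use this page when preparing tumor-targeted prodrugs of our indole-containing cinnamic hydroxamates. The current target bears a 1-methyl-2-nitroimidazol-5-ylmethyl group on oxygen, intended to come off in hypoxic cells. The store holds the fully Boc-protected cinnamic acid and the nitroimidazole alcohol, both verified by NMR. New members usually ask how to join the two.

1. Make the protected hydroxamic acid before introducing the nitroimidazole, using carbonyldiimidazole followed by hydroxylamine hydrochloride. The customary coupling order depends on an O-alkylhydroxylamine that decomposes when it bears this group.
2. Turn the alcohol into its chloride to provide the electrophile. Contain it as a potent alkylator.
3. Stir the hydroxamic acid with NaH in dry DMF (−5 °C, 20 minutes) to deprotonate it. Limit the scale and never heat, because this mixture risks runaway.
4. Add the chloride and stir at room temperature for 18 hours. Oxygen alkylation predominates, typically yielding 70–85%.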